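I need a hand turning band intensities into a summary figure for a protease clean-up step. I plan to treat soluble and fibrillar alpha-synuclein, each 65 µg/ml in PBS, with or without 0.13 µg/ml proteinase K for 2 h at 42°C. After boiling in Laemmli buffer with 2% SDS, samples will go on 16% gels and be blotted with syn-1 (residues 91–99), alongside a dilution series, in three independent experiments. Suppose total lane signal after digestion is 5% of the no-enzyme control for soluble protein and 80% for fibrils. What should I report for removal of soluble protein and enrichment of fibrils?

The straightforward reading is that digestion removes 95% of the soluble protein and retains 80% of the fibrillar protein, giving a 16-fold enrichment of fibrils relative to soluble protein (0.80/0.05).

A blot only reports material that still carries the epitope, so this would mislead if proteinase K merely clipped residues 91–99 and left the rest of the soluble protein largely intact. That would require a very selective cut. Proteinase K has broad specificity, and soluble alpha-synuclein is disordered, with accessible sites along its length. By the time 95% of the signal has gone, most molecules will have been cut in several places. Short peptides may remain, but the protein itself has been destroyed. In fibrils, the syn-1 epitope lies in or at the edge of the protected core, so trimmed molecules generally remain detectable, and measuring the whole lane counts those shorter bands.

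For the figure, convert intensities to amounts using the dilution series, and normalize each digest to its own no-enzyme control. Plot the percentage remaining for each form, showing all three experiments with the mean and standard deviation, and calculate the enrichment within each experiment.

The straightforward reading holds. Report about 95% removal of soluble alpha-synuclein, about 80% recovery of fibrillar material including its trimmed cores, and roughly 16-fold relative enrichment, measured by syn-1 immunoblot.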